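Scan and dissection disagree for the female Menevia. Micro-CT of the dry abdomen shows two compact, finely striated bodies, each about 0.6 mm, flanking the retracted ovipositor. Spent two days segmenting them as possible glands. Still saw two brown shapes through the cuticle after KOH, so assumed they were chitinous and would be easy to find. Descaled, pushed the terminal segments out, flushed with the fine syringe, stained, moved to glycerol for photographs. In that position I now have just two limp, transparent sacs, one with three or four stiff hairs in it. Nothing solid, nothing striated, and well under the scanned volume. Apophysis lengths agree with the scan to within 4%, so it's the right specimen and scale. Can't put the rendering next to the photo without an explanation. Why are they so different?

Most likely the bodies were tightly packed bundles of setae in membranous pouches, and you emptied them while extruding and flushing. Female mimallonids can carry loose setae there, apparently from the male, and extension alone can expel most of them. Parallel setae would scan as a striated solid and stay brown after KOH. The three or four left are the remnant, and the sacs have collapsed.

Search any saved dishes and washings for loose setae, check the sac walls for sockets at 200 to 400 times, and compare sac position and seta length with the original slices. Dense sockets would suggest that the setae grew there, though glandular function remains open because KOH destroys secretory tissue. Their origin in Menevia is uncertain, so compare them with any easily shed setae around a male's valve bases. A match, without sockets in the sacs, would suggest transfer during mating.

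If the slices fit, caption them as "paired pouches, with setal bundles in situ (CT) and emptied during preparation (photograph)". Next time photograph before extruding or flushing, save each side's contents separately, and photograph again after extension.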